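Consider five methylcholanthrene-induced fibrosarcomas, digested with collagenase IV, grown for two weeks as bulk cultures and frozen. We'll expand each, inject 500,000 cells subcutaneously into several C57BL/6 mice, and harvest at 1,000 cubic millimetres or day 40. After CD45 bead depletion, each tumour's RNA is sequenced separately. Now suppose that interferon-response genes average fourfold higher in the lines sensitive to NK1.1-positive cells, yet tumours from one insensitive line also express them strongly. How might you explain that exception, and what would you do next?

Let's imagine we reach the wrong conclusion despite clean depletion and agreeing replicates. Where could that have happened? Each bulk culture contains many clones, so perhaps we sequenced chance winners. But we inject 500,000 cells and sequence each tumour separately. Even if few cells engraft, chance outgrowth should make mice disagree, and it is unlikely to give the same strong signature repeatedly. Selection during culture would be shared by all the mice, but matters mainly if we measured sensitivity on a substantially different passage.

Could leftover leukocytes supply the signal? They would need to contribute appreciable RNA, which we would see as Ptprc and myeloid transcripts. If those are low, we can set this aside.

What our controls cannot show is why the tumour cells switched these genes on. Beads remove immune cells but leave the response to their interferon intact. That is quite likely to contribute here, since T cells, myeloid cells or the tumour itself can supply interferon without any NK killing.

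So our likeliest reading is that the exception is real: this line responds to interferon but escapes NK1.1-positive cells at another step. It may lack activating ligands, or interferon may raise MHC class I and Qa-1 enough to inhibit NK cells. The signature is therefore insufficient for sensitivity, although it could still contribute in the other lines. Next, we would compare H-2Kb, H-2Db, Qa-1, RAE-1, MULT1, CD155 and NK infiltration by flow cytometry, then test NK killing with and without interferon-gamma pretreatment. Resistance in the dish would point us towards recognition or death pathways, while normal killing would suggest exclusion or suppression in the tumour. Finally, we would delete Stat1 in the exception and a sensitive line, and compare growth with and without NK1.1 depletion to test whether the response drives sensitivity, protects against it or merely accompanies it.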